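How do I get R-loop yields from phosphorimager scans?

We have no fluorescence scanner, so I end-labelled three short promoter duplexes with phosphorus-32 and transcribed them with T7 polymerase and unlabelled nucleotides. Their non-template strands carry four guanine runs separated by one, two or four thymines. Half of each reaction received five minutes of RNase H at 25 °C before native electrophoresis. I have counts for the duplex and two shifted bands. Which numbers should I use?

These bands arise when RNA stays paired with its template and guanine runs fold into a G-quadruplex (G4). The faster R-loop typically holds a DNA G4, and the slower a DNA:RNA hybrid G4. Mild RNase H treatment spares some of the faster species, especially with short loops, so subtracting digested counts would probably shortchange your one-thymine construct most.

Use the undigested half:

R-loop % = 100 × (faster counts + slower counts) / total lane counts.

Give each band's share and the transcription time too. Because only DNA is labelled, this works just as it does with a dye.

Then establish what the bands are. Both should disappear when 1 mM ITP plus 4 mM GMP replaces GTP, whereas 7-deaza-GTP plus GMP should eliminate only the slower. Both should run well above untranscribed DNA folded by cooling from 95 °C at 1 °C per minute in 100 mM KCl and 40% PEG-200.

Laboratories disagree about resistance, so check your enzyme with time courses at 25 and 37 °C beside that G4-only marker.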